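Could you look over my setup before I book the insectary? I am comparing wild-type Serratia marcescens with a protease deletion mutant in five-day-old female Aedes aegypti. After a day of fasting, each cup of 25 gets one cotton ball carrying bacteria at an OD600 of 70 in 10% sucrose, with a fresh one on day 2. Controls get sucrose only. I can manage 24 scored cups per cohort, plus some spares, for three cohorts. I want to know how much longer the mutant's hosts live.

The customary single feeder is meant to make every mosquito swallow bacteria, but it also denies them clean water, which contributes to their deaths. Your controls escape this because their sugar is a clean drink. The penalty also differs between strains. Water may buy a few days with a wild type and well over a week with a weakened mutant, so your setup could hide much of the attenuation.

1. Provide sterile water on a second cotton ball, for controls too, far enough from the sugar to prevent wicking. This change matters most.
2. Leave water available until the end, replacing it daily. Renew all sugar feeders on the same schedule, and never put clean sugar beside the bacteria.
3. Retain your original arrangement as a comparison within each cohort. Three treatments, with and without water, give you four cups apiece. If you must drop a condition, keep the one with water.
4. Confirm infection under both conditions, since mosquitoes with water may swallow fewer bacteria. At 24 to 48 hours, plate about six guts per group from the spares on selective agar. Look for at least four positives in each exposed group and none in controls. Count gut bacteria again later to catch clearance.
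5. Calculate each treatment's water effect as median survival with water minus median survival without. Fit a survival model with strain, water and their interaction, accounting for cup and cohort, and present the two conditions separately.

Excess deaths despite water are unlikely to come from thirst alone. Longer life with similar gut loads points toward water stress, whereas longer life with lower loads could reflect reduced exposure or clearance.

Treat my estimates as rough, because the evidence is narrow and your colony, humidity and schedule may change them. Whether the cause is avoidance of the suspension, gut damage or thirst-driven reinfection remains untested.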